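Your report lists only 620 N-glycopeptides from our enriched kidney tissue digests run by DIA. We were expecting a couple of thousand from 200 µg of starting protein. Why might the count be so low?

The likeliest limit is the library or search, although the count alone can't establish that. A couple of thousand is reasonable for kidney, and 200 µg is normally enough. First, we should confirm that 620 counts each peptide and glycan combination, since 620 sites would be respectable.

I'd then check these in order:

- The library or glycan list may be too small. A library search finds only what it contains, so we would add fractionated DDA runs of a pooled sample and include kidney's bisected and multiply fucosylated glycans. Before that, we would check that the glycans already identified reached the library. FragPipe 22.0's default glyco-N-DIA workflow exports only those with UniMod identifiers, which extra runs won't fix. If compositions are missing and our windows are narrow, we could search the DIA files directly in Byonic, with precursors computed from MS1.
- The acquisition may have suited ordinary peptides. Windows ending near m/z 1,000 miss many glycopeptides, so we would extend them to about 1,800 and use glycopeptide collision energies.
- Enrichment may have been poor. Weak oxonium signals (m/z 204 and 366) amid abundant ordinary peptides would suggest this. For HILIC, we would repeat it, loading in 80% acetonitrile with 1% TFA.
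- Digestion or recovery may have fallen short. Many missed cleavages or low overall signal would justify a fresh digest, with a peptide assay before enrichment.

The quickest test is one DDA injection of remaining enriched material, using a wide mass range and stepped collision energy. A much higher count implicates the DIA method or analysis, while a similarly low one points towards preparation. Please keep any leftover digest and flow-through, as they could spare you more tissue.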